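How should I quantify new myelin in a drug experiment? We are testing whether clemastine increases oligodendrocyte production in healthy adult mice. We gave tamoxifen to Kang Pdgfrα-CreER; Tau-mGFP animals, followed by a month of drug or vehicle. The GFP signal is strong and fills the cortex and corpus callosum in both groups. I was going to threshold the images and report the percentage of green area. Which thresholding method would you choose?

A green-area result would count signal of unknown origin as new myelin, and could hide a real drug effect. Kang is specific with Rosa26-YFP, yet with Tau-mGFP it can label tissue broadly and apparently nonspecifically. No threshold fixes that, and neither harvesting at day 7 nor giving one tamoxifen dose is likely to help. This is sparsely documented, and neuronal recombination is only a possible explanation.

Repeat the tracing with the weaker Rivers Pdgfrα-CreERT2 driver. Before scaling up, make sure you can distinguish single cells at days 7 and 30, with no-tamoxifen and Cre-negative controls alongside. A subset of progenitors will be green too, so co-stain for PDGFRα and check that this fraction is similar between treatments. Then score progenitors, PDGFRα-negative cells without internodes, and cells with internodes separately.

For an independent answer, use Kang mice lacking Tau-mGFP. Supply 0.2 mg/mL EdU in their drinking water from day 7 for about 24 days, verify that nearly all progenitors incorporated it, and compare densities of cells positive for both EdU and CC1.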